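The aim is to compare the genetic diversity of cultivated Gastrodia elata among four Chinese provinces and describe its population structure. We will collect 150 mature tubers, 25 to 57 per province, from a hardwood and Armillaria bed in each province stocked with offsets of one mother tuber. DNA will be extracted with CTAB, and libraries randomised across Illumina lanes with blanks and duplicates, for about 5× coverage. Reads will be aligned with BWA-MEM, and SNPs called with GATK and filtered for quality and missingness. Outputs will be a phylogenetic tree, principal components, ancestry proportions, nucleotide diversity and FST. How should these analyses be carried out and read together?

Consider how each tuber reaches your tube. It buds from its mother, feeds on Armillaria, swells and is lifted. At no point does it pass through meiosis or fertilisation, and neither transport nor extraction changes its genotype. It carries its mother's genome, apart from a few somatic mutations.

Clonality would be manageable if each province contributed many founders, but each of your beds has just one. Your 150 tubers therefore represent about four genotypes, or fewer if growers share stock.

The results could still look convincing. You would probably see up to four tight groups in the tree and principal components, nearly pure ancestry assignments and substantial FST, all describing differences among four mothers. Nucleotide diversity would mostly reflect each mother's heterozygosity. At 5× coverage, missed heterozygotes would make clonemates look slightly different, mimicking variation within beds. Randomised lanes and filtering cannot restore diversity that was never sampled.

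I would change the collection before sequencing. Take one or two tubers per bed from many farms, aiming for roughly 20 to 30 independently sourced lineages per province, and record seed or offset origin and cultivated form. Use your duplicates to set the distance threshold for clones, report clonal richness, and retain one representative per genotype. Then use genotype likelihoods, with linkage-pruned SNPs for principal components and ancestry, and include invariant sites for diversity. Read the tree and FST alongside stock histories.

If these beds are all you can access, sequence a few tubers from each more deeply and report a comparison of four clones, without provincial conclusions.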